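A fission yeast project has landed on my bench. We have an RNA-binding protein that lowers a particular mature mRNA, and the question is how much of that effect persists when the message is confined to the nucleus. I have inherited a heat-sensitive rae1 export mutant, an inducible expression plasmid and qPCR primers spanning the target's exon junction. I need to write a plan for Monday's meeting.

Ordinarily I would warm the mutant and compare overexpression with empty plasmid, but nuclear exosome degradation could drain the retained message from both and hide repression. I will instead combine the rae1 mutation with an rrp6 deletion. A pilot will tell me when pre-existing message has largely gone yet the empty-plasmid signal remains comfortably measurable, and I will compare normalised spliced RNA then. I am extrapolating from budding yeast, where findings already differ between groups, so I must test whether the deletion rescues this transcript during arrest.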